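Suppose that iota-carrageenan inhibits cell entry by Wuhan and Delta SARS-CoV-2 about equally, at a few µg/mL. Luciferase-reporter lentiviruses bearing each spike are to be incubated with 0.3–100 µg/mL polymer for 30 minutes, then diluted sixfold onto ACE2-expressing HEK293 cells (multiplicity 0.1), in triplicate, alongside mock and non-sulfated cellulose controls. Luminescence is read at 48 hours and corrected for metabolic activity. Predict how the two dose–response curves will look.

The reporter measures a single round of spike-dependent entry, which is the step assumed to be inhibited. Lentiviral particles differ from authentic virus in spike density, and HEK293 cells differ from airway cells in entry route. These differences could shift absolute potency, but separating the curves would require a substantial variant-specific effect, and nothing here suggests one. They mainly limit extrapolation to authentic infection.

The sixfold dilution matters for labelling the axis. Preincubation at 0.3–100 µg/mL becomes 0.05–16.7 µg/mL on the cells. If inhibition is readily reversible, the midpoint could appear up to sixfold higher on the preincubation scale, but both variants would shift together and should remain within range.

The expected result is two nearly overlapping, descending sigmoid curves when each virus is normalised to its own untreated signal. Luminescence should be near 100% at the lowest dose, pass through 50% at roughly a few µg/mL (up to a few tens on the preincubation scale if inhibition reverses on dilution), and be strongly reduced at the highest dose. Cellulose should give a flat response, mock wells should remain at background, and metabolic correction should change little. The two half-maximal concentrations should agree within assay variation.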